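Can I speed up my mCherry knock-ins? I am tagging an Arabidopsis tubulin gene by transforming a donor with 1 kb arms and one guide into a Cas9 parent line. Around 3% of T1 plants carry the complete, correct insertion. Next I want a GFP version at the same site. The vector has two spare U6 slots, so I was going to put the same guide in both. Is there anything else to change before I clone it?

Leave those slots empty. With a guide that already delivers 3%, additional cassettes, whether copies or new guides, may not improve cutting and can cost you most of your precise insertions. Junction PCR can look just as good throughout, so judge constructs by the correct full-length product from primers outside both arms. Save extra cassettes for sites that target poorly. The evidence is slim and labs disagree, so if you are curious, dip both versions together and compare precise counts with Fisher's exact test.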